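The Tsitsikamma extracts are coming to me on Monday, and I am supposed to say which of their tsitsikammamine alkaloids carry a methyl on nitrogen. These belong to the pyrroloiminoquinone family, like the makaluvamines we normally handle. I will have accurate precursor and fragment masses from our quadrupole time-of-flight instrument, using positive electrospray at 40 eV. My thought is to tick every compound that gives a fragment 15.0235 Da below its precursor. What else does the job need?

An ion can expel methyl without having started with a methyl group. At these very settings, methyl-free makaluvamine I loses both •CH₃ and CH₄. Whether tsitsikammamines share the habit is unsettled, but if they do, my ticks would land on unmethylated compounds too.

So I will calibrate, measure my mass bias on known compounds, and run one methyl-free and one N-methyl tsitsikammamine standard. I must be able to tell •CH₃ loss (15.0235 Da) from NH loss (15.0109 Da).

Should the methyl-free standard shed •CH₃ or CH₄, I drop the ticking scheme. Should only the methylated one lose methyl, the loss becomes support that still needs independent confirmation. If neither does, it tells me nothing.

For the actual assignments, I will pair each precursor formula with a reference-spectrum match. This class also offers markers: a fragment near m/z 159.05 suggests N-methylation, and one near 145.03 suggests its absence, although putative 16,17-dehydro analogues show neither. Any compound with nothing but methyl loss in its favour goes on my sheet as unassigned.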